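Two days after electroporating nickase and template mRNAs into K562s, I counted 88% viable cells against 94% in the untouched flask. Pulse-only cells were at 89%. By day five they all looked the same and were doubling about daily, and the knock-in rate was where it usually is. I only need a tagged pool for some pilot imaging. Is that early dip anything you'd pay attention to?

No, I wouldn't worry about it. A drop of five or six points two days after electroporation is mild for K562s. Your pulse-only control puts it down to the pulse itself, since 88% and 89% are the same within counting error. With daily doubling and your usual knock-in rate, there's no reason to change the settings or RNA dose.

Go ahead with the pilot:

- Freeze a few vials now, since the tagged fraction can drift with passage.
- Sort only if positive cells are too scarce to find easily under the microscope.
- Image cells in log phase, below about a million per ml, with untagged cells alongside to judge autofluorescence.
- Let them settle on poly-L-lysine-coated glass for 15 to 30 minutes, because K562s otherwise wander during acquisition.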